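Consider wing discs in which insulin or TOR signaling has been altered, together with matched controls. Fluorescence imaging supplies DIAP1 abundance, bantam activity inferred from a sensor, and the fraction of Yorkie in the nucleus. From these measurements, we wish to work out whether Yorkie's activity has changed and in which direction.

Each target signal arises through transcription followed by further regulation. In a simple steady-state description, normalized to controls, write D = Y × a and B = Y × b. Here D is DIAP1 protein, B is bantam activity, Y is Yorkie output, and a and b collect all other influences.

Falling D and B establish falling Y only if those influences cannot explain the change. However, both products oppose apoptosis, so one response could lower a and b together. TOR hyperactivation appears to do this, although the evidence is limited.

We therefore need Y separately. Estimate it from fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, each validated by Yorkie knockdown. If Y remains near 1 while D falls, then a = D/Y has fallen, indicating a bypass.

Likewise, write Y = N × e, where N is nuclear Yorkie and e is its effectiveness. TOR inhibition reduces phosphorylation and raises N in the pouch, yet binding and Y decrease. Thus N cannot determine Y either.

Consequently, infer reduced activity from falling reporters, and resolve conflicts by measuring enhancer occupancy with ChIP.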